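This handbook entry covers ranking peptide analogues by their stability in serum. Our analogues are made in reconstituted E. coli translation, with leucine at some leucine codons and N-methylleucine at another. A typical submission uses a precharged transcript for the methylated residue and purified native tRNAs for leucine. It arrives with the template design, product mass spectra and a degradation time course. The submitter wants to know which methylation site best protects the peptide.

These data arise from tRNAs competing for codons. Native tRNAs can displace a weaker transcript, leaving unmethylated peptide that distorts the ranking.

1. Remake the analogues using transcripts for every leucine isoacceptor, because evenly matched readers divide codons more cleanly.
2. Include hyperaccurate S12 ribosomes, which reject third-position G:A pairs (anticodon base first). They still accept C:A, so step 1 remains necessary.
3. Check product masses with all competitors present, especially for A-ending codons, because evidence is limited and unusual residues can shift the competition.
4. Rank only verified products, so that differences reflect methylation.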